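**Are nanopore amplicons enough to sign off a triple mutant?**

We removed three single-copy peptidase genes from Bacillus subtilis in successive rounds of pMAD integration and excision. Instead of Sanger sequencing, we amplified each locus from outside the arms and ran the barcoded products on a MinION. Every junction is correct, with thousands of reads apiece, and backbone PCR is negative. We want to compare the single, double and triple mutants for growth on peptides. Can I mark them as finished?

**Best answer**

Sequencing across each junction is the customary sign-off, but it sees only what the flanking primers amplified, however many reads you collect. A pMAD round can leave a copy of a formerly unique gene somewhere else, outside your amplicon. If that copy works, your mutant could grow well and you might credit redundancy among the peptidases.

For each gene, make a primer pair with both sites within the removed stretch, choosing sequence that the other peptidase genes do not share. Test purified colonies from every stage, and test all three genes again in the final strain. The original parent must give each band, water must give none, and each mutant preparation must amplify an untouched locus. With those controls, a missing band supports absence of that segment throughout the genome.

If a band appears, restreak and extract again to exclude carryover or mixed cells. If it persists, use another clone or rebuild from the last clean stage.

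Displaced copies have been noted only briefly, so their frequency is unknown. Deep whole-genome sequencing with no reads from the removed regions would also settle the matter.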